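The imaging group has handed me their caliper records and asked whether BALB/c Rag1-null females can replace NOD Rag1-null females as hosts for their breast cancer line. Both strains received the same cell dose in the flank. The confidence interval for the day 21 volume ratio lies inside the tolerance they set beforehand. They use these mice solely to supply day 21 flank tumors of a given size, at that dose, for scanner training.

The intended use matches the tested site, dose and day. I would worry if they were claiming that background never matters, or choosing hosts for mammary implants, because either site can conceal a host effect that the other reveals. Those questions would need both sites. Here, a difference in the fat pad could not change their decision. I will compare log volumes as usual, confirm the interval against their tolerance, and approve the switch, writing that the strains are interchangeable for flank tumor size under this protocol.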